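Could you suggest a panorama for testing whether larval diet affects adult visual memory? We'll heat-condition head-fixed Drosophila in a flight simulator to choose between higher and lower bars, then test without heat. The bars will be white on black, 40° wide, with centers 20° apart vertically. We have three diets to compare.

You've specified the cues relative to each other, which leaves their shared position on the eye undecided. Moving a whole display can change how well it is remembered even though its parts stay just as distinguishable.

For flies on black, the favorable region lies somewhat above the horizon, an observation that remains unexplained. The natural symmetrical layout, at +10° and −10°, risks low memory in all three groups, squeezing out any dietary difference.

Put the bars' average elevation 10° above the eye's equator, which means centers at 0° and +20°. Check and level every head under a scaled eyepiece, with the clamp in its working orientation, because a head pitched up 10° loses that offset in front. Before comparing diets, run normally fed flies and accept the layout only if their preference persists with the heat off, however well they avoid it during training.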